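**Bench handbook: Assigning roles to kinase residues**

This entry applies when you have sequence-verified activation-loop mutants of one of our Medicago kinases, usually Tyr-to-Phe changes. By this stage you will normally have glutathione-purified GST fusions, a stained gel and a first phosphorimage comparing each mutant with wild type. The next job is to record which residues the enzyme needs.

Test every mutant with MBP as well as GST before recording a verdict or making more substitutions.

1. **Purify mutant, wild type and kinase-dead protein with both tags in parallel.** A mutant may work with only one even though wild type works with both. Repeats and new detection reagents cannot expose that.
2. **Remove the tag from an aliquot of each.** This tests the kinase alone, although effects of expression may linger.
3. **Measure self-labelling and substrate labelling at equal molarity in the linear range.** Saturated reactions conceal defects.
4. **Calculate (mutant − dead) / (wild type − dead) from each format's rates.** Matched controls make formats comparable.
5. **Enter "required in vitro" for uniformly near-zero values, or "tolerated" for uniformly retained activity.** For disagreement beyond batch variation, enter "construct-dependent" and check aggregation, stability and loop phosphorylation, since neither tag is known to be more reliable.
6. **Compare native-promoter mutant and wild-type rescue of a null at similar protein levels.** Activity does not guarantee function.

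This precaution rests on limited evidence, so log agreements between tags too.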